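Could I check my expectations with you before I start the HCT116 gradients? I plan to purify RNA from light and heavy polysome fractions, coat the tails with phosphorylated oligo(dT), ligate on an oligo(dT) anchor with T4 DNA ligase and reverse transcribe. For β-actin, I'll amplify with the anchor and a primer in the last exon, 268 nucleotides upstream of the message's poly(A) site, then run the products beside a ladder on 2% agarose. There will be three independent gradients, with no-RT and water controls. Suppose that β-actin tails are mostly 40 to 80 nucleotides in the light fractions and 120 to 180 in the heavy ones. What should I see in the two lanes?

You should see a broad band or short smear in each lane, at roughly 330 to 370 bp for the light fractions and 410 to 470 bp for the heavy ones.

Each product contains the 268 nucleotides of message, the tail and the anchor's extra sequence, which I'm taking as about 20 bases. Before adding the anchor, that makes 308 to 348 bp and 388 to 448 bp. The centres are about 90 bp apart, which 2% agarose resolves easily. Tails vary, and the oligo(dT) tiles them in steps, so the edges will be soft and the lengths approximate.

Could different β-actin isoforms produce a size difference that we'd mistake for tail length? Your primer is in the last exon, so upstream splicing and alternative starts can't affect the product. It would take a second poly(A) site roughly 90 nucleotides from the first, used by much of the message and sorted into different fractions. Human β-actin mostly ends at one dominant site, and a minor isoform would add a faint product without moving the bulk of the signal. I'd read the shift as tail length.

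The no-RT and water lanes should be empty, apart from any primer dimer near the bottom, and the heavy smear should sit above the light one in all three gradients. Subtract 268 and your anchor's extra length from each smear's midpoint, and you should get tails of roughly 60 and 150 nucleotides.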